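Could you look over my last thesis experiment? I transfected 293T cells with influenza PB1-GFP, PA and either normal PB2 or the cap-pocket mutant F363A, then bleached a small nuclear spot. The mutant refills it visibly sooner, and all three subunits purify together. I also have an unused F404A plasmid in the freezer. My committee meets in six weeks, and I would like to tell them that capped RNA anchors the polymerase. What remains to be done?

Hold off on that claim. Despite assembling normally, F363A loses most of its association with RNA polymerase II (Pol II), so its roughly fourfold speedup cannot be assigned to caps. Thaw F404A, which retains Pol II binding and wild-type mobility. Purify all three versions through PB1 and compare endogenous serine-5-phosphorylated Pol II per complex. Because labs disagree over whether F404A is defective, also test your clone's direct cap binding and cap-dependent transcription. If both are lost while Pol II binding and recovery stay normal, caps are probably not the main anchor.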